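Staining for O4 is meant to reveal which rat fat cells have been reprogrammed into oligodendrocytes, the cells that make myelin. However, the factor Sox10 alone switches O4 on in flat, incompletely converted cells. Ranking recipes by O4 rewards incomplete ones, so scoring needs a different protein, MAG, together with branched shape. In general, an identifier moved to a new setting may fit more things than it was chosen to fit.

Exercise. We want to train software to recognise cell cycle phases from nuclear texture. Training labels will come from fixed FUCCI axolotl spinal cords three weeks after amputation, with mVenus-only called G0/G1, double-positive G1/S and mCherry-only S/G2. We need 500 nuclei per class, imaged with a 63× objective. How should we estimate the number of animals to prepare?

Solution. The training labels rest on a single criterion, just as the recipe rankings did, and whatever else meets it will be accepted as genuine. Double fluorescence stands where O4 stood, and cells close to division are the possible impostors. We would overestimate the yield per animal, prepare too few, and teach the software that G2/M texture means G1/S.

Axolotl FUCCI can pass through two double-positive windows, at G1/S and at G2/M through mitosis. Because laboratories have had mixed results, run a pilot. Shape helps only partly here: condensed chromatin reveals mitoses, but the remaining nuclei need their replication history.

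Label with EdU for roughly twelve hours ending at fixation, to cover the nine or so of G2 plus mitosis. Adjust until mitoses are positive and mVenus-only nuclei essentially negative. Assign EdU-positive double-positives to G2/M and EdU-negative ones to G1/S. Divide 500 by the EdU-negative double-positive yield per animal, and label the full cohort likewise.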